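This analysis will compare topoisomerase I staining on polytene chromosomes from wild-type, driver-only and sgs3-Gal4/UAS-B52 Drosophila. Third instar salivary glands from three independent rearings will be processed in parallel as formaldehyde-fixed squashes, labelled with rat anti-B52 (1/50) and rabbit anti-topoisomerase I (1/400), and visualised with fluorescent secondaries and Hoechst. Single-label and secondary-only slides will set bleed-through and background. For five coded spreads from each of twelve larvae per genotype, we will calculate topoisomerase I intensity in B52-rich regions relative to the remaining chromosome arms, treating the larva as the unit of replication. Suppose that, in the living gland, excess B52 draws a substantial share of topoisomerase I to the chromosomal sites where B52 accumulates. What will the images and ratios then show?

If this comparison misled you despite clean controls, I would look first at the squash. Single-label and secondary-only slides test detection, but cannot tell you whether topoisomerase I stayed where it was in life. Acid exposure and nuclear rupture can extract chromosomal proteins or leave released material around a spread.

To erase your effect, though, the preparation would have to remove most of the recruited enzyme selectively from B52-rich sites, or deposit enough along the arms to swamp the contrast. Uniform loss largely cancels in your ratio. Formaldehyde crosslinks chromatin-associated proteins before spreading, and all three genotypes are handled in parallel, so such selective displacement is unlikely. Redeposited protein would more probably give haze than bands that follow B52. A normal banded pattern in your control glands would be further reassurance.

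The other consideration is how you define B52-rich regions. Both proteins normally occupy active loci, so your control ratios will probably already exceed one, and overexpression may enlarge the regions you select. That could dilute the increase in mean intensity, but moving a substantial share of the enzyme also depletes the remaining arms and lowers your denominator. With masks drawn from the B52 channel by a consistent rule, this should affect the size of the difference more than its direction.

You should therefore see strong topoisomerase I staining coinciding with the sites of B52 accumulation in sgs3-Gal4/UAS-B52 spreads, with relatively weaker staining elsewhere on the arms. The per-larva ratios should be higher than in wild-type and driver-only animals, which should resemble each other. That increase over the controls would reflect the redistribution in the living gland.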